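When does a missing signal mean that nothing happened? In worms lacking two particular RNA regulators, germ cells begin meiosis, the division that makes eggs and sperm, without showing the usual marker protein. Nobody knows why, but other signs reveal that they have started.

In soil, added sugar can reduce the carbon dioxide coming from old organic matter even as nitrogen release climbs. Microbes may be breathing out the sugar's carbon instead, while continuing to digest the old material.

These cases share a pattern, if not a mechanism: an intervention separates an event from its customary sign.

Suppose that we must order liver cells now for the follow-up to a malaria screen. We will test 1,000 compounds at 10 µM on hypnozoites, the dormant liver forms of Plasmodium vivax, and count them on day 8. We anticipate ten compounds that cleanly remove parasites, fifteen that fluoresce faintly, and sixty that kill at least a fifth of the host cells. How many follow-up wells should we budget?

Here too, the treatment could come between event and sign. Parasite damage corresponds to meiosis or decomposition, and disappearance to the marker or the gas. Damaged hypnozoites remain countable until cleared, and clearance often fails in poisoned cultures, possibly because the host does the work. Budgeting for ten compounds would abandon any actives hidden among the sixty.

Since counts rebound at toxic doses, a selective compound can look useless at 10 µM. Budget to retest all sixty, whatever their parasite counts. Duplicate wells at 1 and 0.1 µM take 240 wells. Twelve-dose duplicate curves for the ten clean hits take another 240. Add controls, and a reserve of 24 wells for each compound rescued by dilution. The yield is unknown, though probably low, and only those that reproducibly reduce parasites without costing host nuclei should stay.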